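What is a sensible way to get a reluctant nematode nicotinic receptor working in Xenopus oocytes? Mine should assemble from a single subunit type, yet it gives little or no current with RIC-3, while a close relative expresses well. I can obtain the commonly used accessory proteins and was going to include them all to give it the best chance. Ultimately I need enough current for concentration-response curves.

Including everything may lower your chances. Proteins that each rescue a receptor can leave it weak or silent when injected together, so failure would not tell you whether any was useful.

1. Set up receptor plus RIC-3 as your reference, with the working relative as a positive control.
2. Make three test groups by adding just NRA-2, just NRA-4 or just EMC-6. Use 12.5 ng per cRNA in 50 nL.
3. Challenge 12 to 15 oocytes per group with 100 µM acetylcholine, comparing within each day until at least day three. Expect variable currents of tens of nanoamperes.
4. Verify the leader in a second batch, since the evidence for ranking these helpers is slim.
5. Introduce others singly. Keep a combination, even NRA-2 with NRA-4, only when it surpasses the best single addition. Try pairs if no single addition works.

If currents remain too small for curves, swap in the relative's large intracellular loop and screen again. Treat that chimera's pharmacology as approximate, because EC50 values may shift about twofold. Gauge the distortion by comparing the reciprocal chimera with the working parent.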